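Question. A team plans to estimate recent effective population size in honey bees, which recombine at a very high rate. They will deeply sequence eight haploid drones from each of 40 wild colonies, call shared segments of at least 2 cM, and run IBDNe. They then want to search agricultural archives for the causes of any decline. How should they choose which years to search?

Model answer. Phasing error, the usual concern, does not arise because drones are haploid.

The difficulty is that the sample comes in families. A model that turns pooled similarities into a timeline can misplace the contribution of a few exceptionally similar pairs, making the sampling scheme look like a past event.

Drones from one queen are brothers. In simulations of malaria parasites, segments with a common ancestor under 1.5 generations ago partly account for a false trough around 20 generations ago. Findings elsewhere are mixed, and in bees this is only a suspicion, but the team could search the corresponding years and blame an innocent change in farming.

They should therefore choose no years until they have checked. They should simulate a smooth history with bee inheritance, their marker density and eight brothers per colony, then fit both true and called segments before and after deleting those younger than 1.5 generations. A trough that shrinks would implicate the brothers. Real segments cannot be dated this way, so they should also prune pairs by their shared genome fraction, calibrating several thresholds in simulation because overpruning can inflate recent sizes. A 4 cM cutoff would keep the brothers' long segments while sacrificing older information. Any trough near generation 20 needs independent support before it directs the archive search.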